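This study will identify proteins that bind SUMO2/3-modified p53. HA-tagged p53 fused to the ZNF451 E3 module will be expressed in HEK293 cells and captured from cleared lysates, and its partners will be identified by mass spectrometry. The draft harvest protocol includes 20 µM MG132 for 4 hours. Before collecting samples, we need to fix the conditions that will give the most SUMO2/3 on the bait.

Although intended to preserve conjugates, this MG132 treatment lowers the SUMO2/3 signal on the fusion recovered from cleared HEK293 lysates. Because the effect of proteasome inhibition varies between laboratories, we will first treat matched cultures with MG132 or vehicle. We will immunoprecipitate the bait, blot for SUMO2/3 and HA, and divide the first signal by the second to correct for bait recovery. MG132 will enter the final protocol only if it raises this ratio. Otherwise, all pull-downs will use cells grown without it.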